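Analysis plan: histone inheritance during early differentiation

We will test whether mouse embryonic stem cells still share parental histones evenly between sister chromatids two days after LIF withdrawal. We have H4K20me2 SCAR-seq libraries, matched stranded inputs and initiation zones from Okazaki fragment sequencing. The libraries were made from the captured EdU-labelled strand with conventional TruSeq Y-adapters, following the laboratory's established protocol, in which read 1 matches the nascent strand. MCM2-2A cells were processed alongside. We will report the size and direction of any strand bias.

The sign of the partition score depends on which strand read 1 represents. SCAR-seq libraries made with IDT xGen UDI-UMI adapters are reported to read out the complement of the nascent strand, and their scores must be multiplied by −1. Ours use conventional adapters and read 1 matches the nascent strand, so the usual formula applies.

1. We will assign fragments to forward (F) or reverse (R) by read 1 and calculate counts per million (CPM) in 1 kb windows.
2. We will smooth over 30 windows on each side, subtract the stranded input and set negative values to zero.
3. We will exclude windows in which both strands are below 0.3 CPM.
4. We will calculate **(F − R)/(F + R)** and average it around initiation zones.

Negative scores to the left of the zones and positive scores to the right will be reported as leading-strand bias, and the reverse as lagging-strand bias. The MCM2-2A sample serves as the routine positive control and should strongly favour the leading strand.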